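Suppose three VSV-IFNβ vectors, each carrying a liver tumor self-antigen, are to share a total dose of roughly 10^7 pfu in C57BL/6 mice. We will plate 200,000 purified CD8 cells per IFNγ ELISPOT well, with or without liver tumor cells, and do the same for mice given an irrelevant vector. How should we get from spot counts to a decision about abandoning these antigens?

Decide around day 30 after the last dose. With N cells plated, background B and responding fraction f, stimulated spots are S ≈ B + Nf, assuming equal background across wells. Net spots per million are therefore (S − B) × 10^6/N.

Detection requires this to exceed the same-day vector control. But f can rise for weeks, and at one-third dose may be undetectable on day 10 yet detectable on day 30. That is known for Lcn2, and we assume these candidates could behave similarly.

An early negative thus cannot exclude immunogenicity. Harvest late, and retest negatives singly at 10^7 pfu before abandoning them.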